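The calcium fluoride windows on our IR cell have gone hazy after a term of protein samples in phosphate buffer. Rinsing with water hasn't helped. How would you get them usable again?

I'd clean them with an enzyme detergent, then repolish if the haze remains. It is probably a protein film, possibly with calcium phosphate deposits or light etching underneath.

Dismantle the cell and soak the windows in 1% Tergazyme or a similar protease cleaner for 30 to 60 minutes, at room temperature or barely warm. Wipe gently with a wet cotton swab, rinse with deionized water and then ethanol, and dry with nitrogen. If you have no enzyme cleaner, try 1 to 2% SDS. Avoid sonication and sudden temperature changes, because calcium fluoride cracks easily.

Next, run a spectrum of each dry window against air. Bands near 1650 and 1540 cm⁻¹ mean protein remains, so repeat the soak. A broad band around 1000 to 1100 cm⁻¹, close to the window's cutoff, suggests phosphate. Try a few minutes in 10 mM EDTA at pH 8 and rinse well, keeping it brief because EDTA slowly attacks the window too. Avoid strong acids, which etch it and can release HF.

Haze with only a baseline rising toward high wavenumber indicates etching. Polish on a flat, wet pad with 1 µm and then 0.3 µm alumina, and remeasure the path length from the empty cell's fringes. Windows with a machined sample recess should go back to the supplier or be replaced.

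In future, flush with detergent and water before samples can dry.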